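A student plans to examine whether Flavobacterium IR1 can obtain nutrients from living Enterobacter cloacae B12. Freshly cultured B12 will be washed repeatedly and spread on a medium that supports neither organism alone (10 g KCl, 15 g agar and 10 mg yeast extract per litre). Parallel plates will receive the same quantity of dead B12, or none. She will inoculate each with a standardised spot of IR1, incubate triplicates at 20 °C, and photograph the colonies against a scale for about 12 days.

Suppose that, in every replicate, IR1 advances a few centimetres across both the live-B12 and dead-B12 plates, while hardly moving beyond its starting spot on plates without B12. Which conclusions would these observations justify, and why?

It helps to follow the nutrients from the B12 culture to the IR1 colony. Repeated washing leaves nearly all the spent medium behind, so what reaches the plate is essentially cell material. The agar, trace yeast extract and IR1's own reserves are also present on the plates without B12, where they support almost no advance. Killing may release some contents from the dead preparation, but enough evidently reaches the plate.

Once spread, the live cells could retain their material, respire a little of it, or leak and lyse. Could IR1 simply be scavenging cells that died unaided? Some will die, but freshly grown Enterobacter tolerates starvation well at 20 °C, and 10 g/L KCl, about 0.13 M, imposes little osmotic stress. Even cells that lose viability need not break open, and surviving neighbours will take up much of what leaks. For scavenging to explain centimetres of advance on both lawns, either much of the live lawn must disintegrate or a small leak must serve nearly as well as a whole dead lawn. Neither is the likeliest explanation, so I would expect spontaneous lysis to be a minor contribution.

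Finally, material taken up by IR1 can become new cells or fuel gliding, and the photographs record only distance. However, a spot a few millimetres wide expanding by centimetres covers roughly a hundred times its original area. The inoculum alone would hardly remain visible when spread so thinly, so sustained visible expansion strongly suggests growth.

She would be justified in concluding that B12 supports IR1 expansion on an otherwise inadequate medium, most likely as food, and that it need not be killed beforehand. That fits predation, while the dead-cell result indicates that IR1 can also scavenge. The photographs do not directly demonstrate killing or its mechanism. For a killing claim, she should compare viable B12 behind the front with an IR1-free lawn of the same age.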